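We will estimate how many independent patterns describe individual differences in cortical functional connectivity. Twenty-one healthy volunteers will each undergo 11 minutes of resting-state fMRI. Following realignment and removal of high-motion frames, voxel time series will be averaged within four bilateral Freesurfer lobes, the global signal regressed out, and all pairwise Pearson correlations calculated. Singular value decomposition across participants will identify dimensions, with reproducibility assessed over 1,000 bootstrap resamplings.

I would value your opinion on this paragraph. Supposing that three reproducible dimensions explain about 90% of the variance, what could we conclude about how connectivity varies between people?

I want to track how much variation survives each step. Realignment smooths the images slightly, which hardly matters at this scale, and dropping frames makes some people's estimates noisier. Neither should force the data into three dimensions.

Lobar averaging does much more than suppress noise. It blends distinct networks, erasing differences within lobes and cancelling opposing ones. Four bilateral lobes leave only six correlations per person, so there can be at most six dimensions. The top three must then explain at least 50%, and with 21 people I would expect roughly 70% from independent noise alone.

Global signal regression narrows things further. The global signal is close to a weighted average of those four series, so their residuals must approximately cancel. If the lobes' relative amplitudes are similar across people, only about two or three directions remain free to vary much. That is enough to produce 90% without any simplicity in the underlying biology. Bootstrapping would preserve the constraint in every resample. I also see no centring step, so the first dimension may just be the group mean.

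I could therefore conclude only that three patterns summarise these six constrained lobar correlations, which says almost nothing about how many ways cortical connectivity varies between people. I would use a hundred or more parcels, centre each connection across participants, and compare results with and without global regression against simulated data processed identically. Even then, 21 people can reveal at most 20 dimensions.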